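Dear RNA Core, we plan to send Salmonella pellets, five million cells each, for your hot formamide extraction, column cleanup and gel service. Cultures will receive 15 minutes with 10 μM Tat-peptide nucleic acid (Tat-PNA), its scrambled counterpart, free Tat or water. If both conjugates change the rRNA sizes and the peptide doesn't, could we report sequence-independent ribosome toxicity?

Dear colleague, all your comparisons would rest on a single way of preparing samples. Controls can identify which treatment brings on a change, but cannot show whether it arose before or during preparation unless the preparation also varies.

The pattern you describe is what our service would be expected to produce without any ribosome damage. Following Tat-PNA treatment, hot formamide gives conspicuously shifted 23S and 16S bands despite cleanup, while lysozyme lysis does not. This is unexplained, and isn't reported for free Tat or the other conjugates tested. A toxicity claim would be unsupported.

Please divide every culture, including both intact conjugates, into two pellets. We'll process one as requested and lyse the other in TE with 0.5 mg/mL lysozyme for 5 minutes at room temperature, using miRNeasy columns for both. We'll then run 80 ng of each side by side. Any shift missing from the lysozyme lanes should be treated as an extraction artifact.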